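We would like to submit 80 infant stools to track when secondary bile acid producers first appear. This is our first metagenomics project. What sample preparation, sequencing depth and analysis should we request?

Request shotgun sequencing, since 16S cannot reliably identify producers.

1. Freeze about 200 mg of stool promptly at −80°C, plus a preservative-free aliquot for bile acid LC-MS. Record age, feeding, delivery mode and antibiotics.
2. Ask for bead-beating extraction, blanks and a mock community, with ages mixed across batches.
3. Order 2 × 150 bp reads with unique dual indexes, at 20 to 30 million pairs per sample, because early producers are rare.
4. Request human read removal, MetaPhlAn profiles, raw FASTQs and gene-by-gene bai operon counts using diverse references, including uncultured carriers. Require baiE for a positive, as several other bai genes can appear together without producers. Check this rule against LC-MS, since it may not hold in infants.

Producers often appear around weaning or later, so sample into the second year if possible. Sequencing can miss the short baiE gene below roughly 0.1% carrier abundance, so check the samples preceding each first positive by bai qPCR.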